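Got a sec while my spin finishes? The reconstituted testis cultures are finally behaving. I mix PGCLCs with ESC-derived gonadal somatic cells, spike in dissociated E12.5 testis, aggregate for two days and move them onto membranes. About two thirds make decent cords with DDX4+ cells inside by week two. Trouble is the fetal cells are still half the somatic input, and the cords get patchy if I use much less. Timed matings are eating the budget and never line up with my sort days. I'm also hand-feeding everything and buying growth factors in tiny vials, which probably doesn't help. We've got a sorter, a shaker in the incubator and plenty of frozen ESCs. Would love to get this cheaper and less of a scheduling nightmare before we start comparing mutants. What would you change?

I'd bank the fetal cells first, which takes matings out of your sort schedule. Collect a few large batches, pool the dissociated testes and freeze single-use vials in 10% DMSO with serum. Compare thawed against fresh once, matching live cell numbers.

Then I'd make these changes:

- Find out what the fetal cells supply. My guess is interstitial and peritubular cells that your sort discards. Try 50, 25 and 10% fetal input, with and without the ESC-derived interstitial fraction (Nr5a1-low, PDGFRα-positive) added back. If that doesn't help, stain for SOX9 and FOXL2. If many are FOXL2 positive, inhibit WNT to favour Sertoli fate, using 20 µM IWR-1 from day 4 of somatic differentiation with 20 ng/mL BMP4 and 2 ng/mL FGF9. Then retest the lower inputs, since you may still need some fetal cells.
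- Try E13.5 donors, which give more cells and are easier to sex. Outbred CD-1 mice give bigger litters, if background allows.
- Freeze ESC-derived somatic cells too, if they pass the same thaw test, so only the PGCLCs need timing.
- Buy your most used factors in bulk and freeze aliquots with 0.1% BSA. Feed every two to three days, using a multichannel for plates.
- Pilot the shaker for somatic differentiation at about 70 rpm, but leave the membrane stage alone.

For the mutants, use one fetal pool across genotypes and set up 50% extra aggregates. Fetal testes bring wild-type germ cells, so deplete or label those, and their somatic cells could mask a somatic phenotype.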